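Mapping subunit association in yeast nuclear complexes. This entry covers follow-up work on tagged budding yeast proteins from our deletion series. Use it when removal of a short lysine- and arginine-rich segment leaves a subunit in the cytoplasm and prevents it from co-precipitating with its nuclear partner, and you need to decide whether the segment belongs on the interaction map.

1. Do not exclude the segment because an added nuclear localization signal restores co-precipitation. Limited evidence suggests this can mislead, possibly because even a distant signal substitutes in binding.
2. If the segment has a classical monopartite four-residue core, mutate only position three, which importin needs least. Make alanine and milder versions without extra signals.
3. Image both, because cytoplasmic mutants cannot answer the question.
4. Compare co-precipitation with wild type and the deletion. Loss despite nuclear localization implicates the segment beyond import. Retention is inconclusive, since the basic residues might do both jobs.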